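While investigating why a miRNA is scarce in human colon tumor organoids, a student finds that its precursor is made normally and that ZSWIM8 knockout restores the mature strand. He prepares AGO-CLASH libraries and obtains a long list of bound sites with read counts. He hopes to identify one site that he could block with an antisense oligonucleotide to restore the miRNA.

Begin with how a read arises. Approximately, count ∝ transcript abundance × site occupancy × ligation efficiency. Degradation depends on something further, namely whether binding shifts AGO into the conformation that ZSWIM8 recognizes. That term is missing from the count, so even a thinly covered site deserves consideration.

The shift usually requires extensive pairing to the miRNA's 3′ end. Because the strands are antiparallel, this pairing lies upstream of the seed match, so he should extend peaks about 10 nucleotides that way. Among UTR and noncoding sites, he should keep perfect seed matches followed by at most seven mismatches in a row, with six or more consecutive pairs in the miRNA's last 13 positions.

If both segments matter, evolution should tend to retain both. Each must therefore score above zero in vertebrate phyloP, although this sacrifices unconserved triggers.

Finally, whole-duplex energy includes seed pairing, which ordinary targets share. He should instead compute minimum free energy for the 3′ region alone and pursue roughly three of the most negative sites.

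This reasoning has mixed support across laboratories. He should check the ranks of known triggers and confirm his candidate by deleting the endogenous site.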